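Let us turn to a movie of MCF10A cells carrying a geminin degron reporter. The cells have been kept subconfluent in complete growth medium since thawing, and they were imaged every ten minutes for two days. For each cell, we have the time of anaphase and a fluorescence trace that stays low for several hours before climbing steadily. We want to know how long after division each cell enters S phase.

Most people would mark where the climb begins and call that S-phase entry. That reading runs about an hour early in MCF10A cells in their first cycle after mitogen starvation, when detectable EdU incorporation lags the reporter. But our cells have been in complete medium all along. In cycling cells, the rise, which marks APC/C-Cdh1 inactivation, roughly coincides with the start of replication. So the first instinct is right. Find the start of each sustained rise, subtract that cell's anaphase time, and report the interval with no offset.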